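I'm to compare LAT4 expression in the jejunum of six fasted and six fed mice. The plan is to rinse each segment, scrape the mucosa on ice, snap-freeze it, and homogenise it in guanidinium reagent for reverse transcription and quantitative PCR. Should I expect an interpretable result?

Scraping gives me pause, because it mixes broken cells with active enzymes, and a susceptible molecule in such company keeps disappearing after harvest. LAT4 protein can end up too degraded to blot this way, probably owing to digestive proteases. For a Western, I'd wash the intestine and release villi with cold EDTA.

But that failure needs the measured molecule to be a protein, and mine is a transcript. Proteases don't cut RNA. Ribonucleases do, but prompt freezing and guanidinium are the normal protection against them, and scraping is suitable for intestinal RNA.

So I expect usable RNA and a fair comparison of LAT4 transcript levels, although I can't predict which group will be higher. I'll scrape and freeze as written.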